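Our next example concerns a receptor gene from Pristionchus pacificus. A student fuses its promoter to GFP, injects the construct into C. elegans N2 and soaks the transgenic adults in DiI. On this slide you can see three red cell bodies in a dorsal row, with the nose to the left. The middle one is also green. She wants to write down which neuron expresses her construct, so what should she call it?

She should call it ADL. You would have reason to hesitate if the stained animal were P. pacificus, where a different set of neurons takes up dye and the row probably runs ADF, ASK, ADL. There you would establish names from axon routes first. But only the promoter came from that species. The neurons on this slide belong to adult C. elegans, for which the standard map was made. Read from the nose backward as usual: ASK, ADL, ASI. Her construct is expressed in ADL of C. elegans.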